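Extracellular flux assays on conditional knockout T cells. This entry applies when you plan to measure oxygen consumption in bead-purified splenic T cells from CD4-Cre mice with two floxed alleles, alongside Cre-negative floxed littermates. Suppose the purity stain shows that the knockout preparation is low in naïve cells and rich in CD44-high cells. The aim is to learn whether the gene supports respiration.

1. Before plating, sort CD4 and CD8 cells into naïve, CD62L−CD44+ and CD62L+CD44+ fractions, using mice of the assay age. Undeleted cells can make up the CD44-high population even in young animals, and their oxygen consumption can mask a defect in a bulk well.
2. Test each fraction by genomic PCR for floxed and deleted alleles. Results from thymus, another subset or younger mice do not carry over.
3. If both bands appear, try qPCR first to estimate the mixture. Calculate ΔCt as the floxed exon's Ct minus that of an unaffected locus, and subtract the ΔCt of Cre-negative floxed cells to obtain ΔΔCt. The retained allele fraction is r = 2^(−ΔΔCt). Since a cell may keep one copy or two, the fraction of cells with an intact copy lies between r and min(2r, 1).
4. Report undeleted outgrowth separately, as it shows that mutants fail to persist or compete.
5. Plate fully deleted fractions beside the same control subsets, and base the conclusion about respiration on those wells.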